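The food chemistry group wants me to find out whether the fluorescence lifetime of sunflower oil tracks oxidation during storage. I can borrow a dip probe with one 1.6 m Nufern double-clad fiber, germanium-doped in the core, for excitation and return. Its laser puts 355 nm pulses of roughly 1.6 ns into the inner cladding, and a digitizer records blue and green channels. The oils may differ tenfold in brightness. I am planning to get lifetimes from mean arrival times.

What matters most is which part of the trace I average. The fiber contributes light of its own, and my filters will pass whatever falls in the oil's bands. In this configuration that light reaches the detector about 16 ns before the oil's. My own view is that it comes mostly from the launch end, where a little ultraviolet gets into the core, although the procedure does not depend on my being right.

Suppose the early light were a quarter of a weak oil's total signal. Averaging everything would take about 4 ns off its lifetime, while a bright oil would lose far less. I could easily mistake that difference for oxidation chemistry. I need to exclude the early pulse.

First, I will set the power I mean to use throughout and collect unprocessed blue and green waveforms with the clean tip in saline. Then I will dry it and repeat with the weakest oil.

Second, I will overlay them, since I have yet to see how this particular detector recovers. In both colors, the blank must avoid saturation and fall to baseline ahead of the oil's leading edge. If the two run together, a longer fiber is my first move, buying about 10 ns per added meter. Any overlap that survives will call for subtracting the blank.

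Third, I will place a gate in the dip between the pulses, wide enough for the whole rise and the slowest oil's decay.

Fourth, I will compute Σ(t × S)/ΣS inside the gate, with S the signal at time t. Subtracting the instrument response's mean arrival time, including the journey to the tip and back, gives the lifetime. Intensity will come from the same window.

Once the overlay shows a clear gap, I will keep the borrowed probe and run the whole storage series with the early light gated out.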